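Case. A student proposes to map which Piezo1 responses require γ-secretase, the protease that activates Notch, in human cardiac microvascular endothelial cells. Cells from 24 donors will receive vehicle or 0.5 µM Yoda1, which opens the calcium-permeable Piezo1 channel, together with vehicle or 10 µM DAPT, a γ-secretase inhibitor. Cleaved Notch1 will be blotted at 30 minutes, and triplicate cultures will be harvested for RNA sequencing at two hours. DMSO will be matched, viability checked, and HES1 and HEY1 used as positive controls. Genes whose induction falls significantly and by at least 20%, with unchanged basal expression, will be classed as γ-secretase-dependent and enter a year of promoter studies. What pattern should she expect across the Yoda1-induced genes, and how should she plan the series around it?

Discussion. My first expectation is a tidy split, with Notch targets losing induction under DAPT and other calcium-responsive genes untouched. Solvent and toxicity are controlled, and two hours limits secondary transcription, so none of those is likely to spoil it. But that split assumes a pathway that is quiet until stimulated and an inhibitor that leaves the stimulus intact.

Is Notch quiet here? I know that touching endothelial cells signal continuously through Notch, and that cleaved Notch1 and HES1 mRNA turn over quickly. DAPT will therefore probably lower basal HES1 and HEY1 within two hours. Requiring unchanged basal expression could reject her best direct targets.

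What would pass instead? Genes that ignore Notch at rest but respond to Yoda1 would pass if DAPT weakened the stimulus at all. That is plausible, because γ-secretase processes many membrane proteins, Piezo1 is sensitive to its membrane surroundings, and 10 µM DAPT is a generous dose of a lipophilic compound. Yoda1 at 0.5 µM is generally below saturation, so a small change in channel activity could spread across the response. With 24 donors in triplicate, a shared fall of a quarter could become significant for gene after gene.

Her controls would not separate these explanations. Cleaved Notch1, HES1 and HEY1 would fall either way, and viability would remain normal. She could spend a year studying promoters for an effect that arose at the membrane.

I therefore expect strong suppression of Notch targets, often with lower baselines, and I would plan for partial blunting across many other induced genes. I am fairly sure of the former, while the latter is an unproven but costly risk.

Before committing all the donors, she should measure Yoda1-evoked calcium entry with and without DAPT in a few, using her intended timing. If it falls, she should include a lower Yoda1 dose without DAPT that matches the reduced signal. She should then replace her classification rule with the Yoda1-by-DAPT interaction, allowing basal changes, and send to promoter studies only genes suppressed clearly beyond any shared decline.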